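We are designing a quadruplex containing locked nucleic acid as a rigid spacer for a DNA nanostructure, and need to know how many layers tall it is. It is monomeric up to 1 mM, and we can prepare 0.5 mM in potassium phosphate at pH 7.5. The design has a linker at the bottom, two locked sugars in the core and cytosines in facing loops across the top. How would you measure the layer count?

End-to-end stacking is the familiar hazard with these spacers, but you will be working within the monomeric range. I would count guanine imino protons by NMR, with one reservation: your top layer lies beneath bases that may share a proton part of the time. When a nucleus's surroundings alternate on roughly a microsecond-to-millisecond scale, its peak can become so low and wide that integration misses it. The resulting error is an undercount.

Facing cytosines can pair, and pairing lifts their pKa. Exchange between their protonated and neutral forms is the probable reason that one bromoguanine-containing fold shows only three of its four quartets near neutral pH. Whether your locked version behaves likewise is unknown. If it does, you would underestimate its height and perhaps redesign a correct spacer.

Build the test into the measurement. Anneal just once, then record that sample at 25 °C near pH 4.5, 5.0, 5.8, 6.5, 7.5, 8.3 and 9.4. The range is wide because your window of signal loss, if any, may differ. Cooling is an unreliable shortcut, as loop motion can survive subzero temperatures.

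Follow the aromatic peaks to make sure that the same fold persists. If exchange is hiding a layer, four protons' worth of imino area should fade and return while the rest remains. Choose the fullest spectrum, probably below pH 6, divide its Hoogsteen imino area by four times a resolved one-proton area, and verify each layer by its ring of H1–H8 NOEs.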